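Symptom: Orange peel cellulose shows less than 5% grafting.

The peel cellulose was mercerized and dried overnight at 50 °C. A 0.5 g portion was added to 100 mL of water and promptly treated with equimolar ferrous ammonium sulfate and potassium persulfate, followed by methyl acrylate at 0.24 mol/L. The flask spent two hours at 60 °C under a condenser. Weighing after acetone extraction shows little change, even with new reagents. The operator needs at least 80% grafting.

Likely cause: The fiber has not reswollen. Its pores probably closed in the oven, leaving few sites exposed despite mercerization. This alone can suppress nearly all grafting.

Remedy: Start a fresh 0.5 g portion stirring slowly in 100 mL of room-temperature water 24 hours ahead. Without draining it, fit the condenser in a hood, warm to 40 °C and stir with both salts for 10–15 minutes. Add monomer slowly and heat as before.

Verification: Wash, Soxhlet-extract with acetone for 72 hours and dry. Express the mass gained as a percentage of starting dry mass. The necessary soak length is not well established, so use replicates with unsoaked controls and prolong it until grafting stops improving.

If the fault persists: Confirm that the liquid reaches 55–65 °C, that there is enough persulfate, and that heating lasts the full two hours.

Changes to postpone: Degassing is tempting because oxygen inhibits many radical reactions, but expect little benefit with this initiator under a condenser. Reducing iron to limit scavenging can backfire. Neither change opens the fiber.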